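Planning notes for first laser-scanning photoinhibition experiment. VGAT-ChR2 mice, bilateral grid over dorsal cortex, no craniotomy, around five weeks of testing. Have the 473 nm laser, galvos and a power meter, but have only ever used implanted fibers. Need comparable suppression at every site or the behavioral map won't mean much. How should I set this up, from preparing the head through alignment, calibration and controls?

Use a clear-skull cap: remove scalp and periosteum, attach a headbar, and cover dry, intact bone with NOA61 optical adhesive and a coverslip. Remove bubbles, then UV-cure with the eyes shielded. Thin, even cyanoacrylate and polished clear dental acrylic with nail polish also work, but can set with patches that scatter light. Results vary between labs, so check uniformity at 473 nm. Allow a week's recovery.

Map galvo voltages onto graph paper at skull height, then register to bregma and lambda daily. Starting settings are 1 mm spacing and 1.5 to 4 mW mean per spot at 40 Hz, with a 100 ms offset ramp.

Measure power at every site, allowing for bilateral time-sharing, and correct for regional transmission using an excised cap (expect roughly half). Recordings at a few sites in a spare mouse will confirm comparable suppression.

Controls are a masking flash, off-brain targets and ChR2-negative littermates, with stimulation on a random quarter of trials.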